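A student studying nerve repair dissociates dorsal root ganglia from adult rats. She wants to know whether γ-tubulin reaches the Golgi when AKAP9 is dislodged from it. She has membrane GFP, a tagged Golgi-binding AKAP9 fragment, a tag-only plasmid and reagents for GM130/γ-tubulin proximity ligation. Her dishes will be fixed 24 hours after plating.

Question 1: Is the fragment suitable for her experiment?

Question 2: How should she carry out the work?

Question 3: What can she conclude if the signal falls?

Answer 1. Check first how long the neurons must stay healthy. The fragment reduces viability over long cultures, so it spoils recordings that follow axon initiation for two or three days. Dying cells then pass for cells that cannot initiate, and fluorescently marked CRISPR knockout is needed. Her cells are fixed at 24 hours, when the fragment is usable, so she should go ahead with it. Knockout would serve her less well, because depletion cannot be assumed that early.

Answer 2. She should take these steps.

1. Nucleofect about one million freshly dissociated cells, roughly one rat's yield, per reaction. Combine membrane GFP with either the fragment or the tag-only plasmid, using 0.5–1 µg of each and no more than 2 µg in total.
2. Plate the cells and replace the medium after two hours.
3. Fix both groups at 24 hours. Recruitment of γ-tubulin is transient, so mismatched times could create a false difference.
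4. Stain parallel dishes for AKAP9 and GM130 to confirm displacement, using an AKAP9 antibody that does not recognise the fragment.
5. Run the proximity ligation, including controls that omit each primary antibody.
6. Count puncta per transfected neuron blind to treatment, and compare the groups by animal, repeating with independent preparations.
7. Record whether the cells look equally healthy in both groups. The fragment's usable window is only loosely defined, so this is worth noting in any new culture.

Answer 3. Fewer puncta in healthy neurons with confirmed displacement would support a need for Golgi-bound AKAP9 in recruiting γ-tubulin. The fragment is well suited to that claim because it targets the Golgi pool, whereas knockout removes the protein throughout the cell. Her result would say nothing about later survival or whether these neurons would eventually grow axons.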